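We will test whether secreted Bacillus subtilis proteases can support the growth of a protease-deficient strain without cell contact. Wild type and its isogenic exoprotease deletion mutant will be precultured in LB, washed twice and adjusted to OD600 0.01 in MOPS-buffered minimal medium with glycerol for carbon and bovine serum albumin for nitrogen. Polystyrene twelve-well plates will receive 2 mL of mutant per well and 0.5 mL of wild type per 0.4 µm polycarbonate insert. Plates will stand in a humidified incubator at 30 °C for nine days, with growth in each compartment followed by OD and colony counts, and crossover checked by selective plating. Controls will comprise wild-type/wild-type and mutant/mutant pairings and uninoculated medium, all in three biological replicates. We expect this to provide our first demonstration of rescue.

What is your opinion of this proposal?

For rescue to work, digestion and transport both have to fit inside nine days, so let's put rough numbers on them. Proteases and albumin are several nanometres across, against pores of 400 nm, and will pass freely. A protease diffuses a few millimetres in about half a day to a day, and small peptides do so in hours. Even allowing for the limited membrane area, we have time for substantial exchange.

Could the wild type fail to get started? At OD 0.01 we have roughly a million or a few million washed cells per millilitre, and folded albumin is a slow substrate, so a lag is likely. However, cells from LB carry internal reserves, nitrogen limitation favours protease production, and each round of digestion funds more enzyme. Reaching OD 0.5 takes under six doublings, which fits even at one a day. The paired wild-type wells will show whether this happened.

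Does digestion still fund more enzyme once mutants share the proceeds? They make up 2 of our 2.5 mL at equal density, or 80% of the cells, and albumin is the only nitrogen source. The same easy diffusion that permits rescue lets them drain the producers' peptides. Reasoning gets us as far as slower growth. It takes experiments, and there are few so far, to show that both strains can fail to grow measurably at that fraction, which would hide rescue altogether. Other laboratories' organisms tolerate such mixtures, so we should check the ratio's effect in ours.

I would therefore reverse the layout. Wash both strains and adjust them to OD 0.01 as planned. Put 2 mL of wild type in each well and 0.5 mL of mutant in the insert, giving 20% non-producers. Set up the original orientation beside it, with the existing controls and three biological replicates. Count both compartments for nine days, continuing if numbers are still rising. Mutant growth above the mutant-only pairing, without crossover, would then demonstrate rescue.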